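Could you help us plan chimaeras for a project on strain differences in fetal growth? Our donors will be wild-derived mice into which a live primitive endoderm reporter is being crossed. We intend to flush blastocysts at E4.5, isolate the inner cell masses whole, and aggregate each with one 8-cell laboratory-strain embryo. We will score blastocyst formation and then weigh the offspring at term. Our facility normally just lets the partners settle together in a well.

Begin by testing whether it matters which face of the inner cell mass (ICM) touches the host, because letting the partners settle could cost you many offspring.

It does matter for intact Pdgfra-H2B-GFP ICMs from E3.5 blastocysts cultured for 24 hours and paired with one 8-cell host. When the epiblast touches the host, endoderm stays on the outside and the blastocyst is abnormal. Such embryos implant as often as correctly placed ones but do not reach term. When the endoderm touches the host, about nine in ten form normal blastocysts. Whether your strain and freshly flushed donors behave alike is unknown, so do not count on their escaping.

1. Isolate the ICMs intact, and remove the zonae from healthy 8-cell hosts.
2. Under a fluorescence stereomicroscope, identify the reporter-positive face of each ICM.
3. Assemble about ten pairs with that face against the blastomeres and about ten with it pointing away, one pair per well.
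4. Recheck their positions, move the dish gently, and culture for 48 hours.
5. Fix the embryos and stain for CDX2. Look for donor endoderm at the surface and gaps in the CDX2-positive trophectoderm.

If both groups fail, examine donor stage, host quality and whether the ICMs rolled. If both succeed, transfer further aggregates of each kind and confirm development to term before you stop orienting. Implantation counts cannot answer that question. If only the group with outward-facing endoderm fails, make inward-facing placement your fixed procedure.

Should the project not require late donors, E3.5 ICMs are the simpler route. They ordinarily need no positioning with normal hosts, and around three in ten transferred embryos become fetuses or newborns, though your strain's yield may differ. Otherwise, run the pilot first, and put the endoderm against the host in any production aggregates meanwhile.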